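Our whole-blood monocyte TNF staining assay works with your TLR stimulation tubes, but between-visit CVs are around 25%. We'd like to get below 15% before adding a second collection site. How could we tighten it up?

I'd start with timing, particularly the delay between collection and stimulation. Get heparinized blood into the tubes within a fixed window, ideally 30 minutes, and incubate in a 37 °C block or water bath. Keep the duration constant, for example four hours within five minutes, and always add brefeldin A at the same point. Standardize blood volume and mixing too.

Staining and analysis come next. Reserve single tube and antibody lots, freeze cells after fixation, and stain each donor's visits together. Use bead-based cytometer settings and one gating template. Add 2 mM EDTA before fixation to recover adherent monocytes, include HLA-DR and CD33 because CD14 can fall, and collect at least 2,000 monocytes. Percent positive is usually steadier than fluorescence intensity, though it can saturate.

Some variation will be biological, so draw at the same time of day and postpone visits after illness or vaccination.

To locate the problem, run triplicate tubes from five donors on three visits, with a frozen aliquot of one stimulated, fixed control in every run. Poor triplicates implicate tube handling, a drifting control implicates staining or acquisition, and variation only between visits suggests collection or biology. If biology dominates, 15% may require averaging two visits.

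Have the second site stimulate, fix and freeze only, then stain centrally, after first comparing operators on split blood.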